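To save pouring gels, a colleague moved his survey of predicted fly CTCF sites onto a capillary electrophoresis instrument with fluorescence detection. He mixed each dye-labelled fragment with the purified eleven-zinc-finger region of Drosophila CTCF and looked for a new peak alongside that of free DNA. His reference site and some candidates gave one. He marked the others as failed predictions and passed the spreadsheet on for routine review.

A second peak appears when the protein supplied forms a complex that lasts through the separation. These traces therefore describe what the finger region binds, and that region can miss sites bound by the whole protein. Changing the instrument leaves this limitation in place. The reference peak shows that the fragment is active, but not that it detects every genuine site.

The failed predictions should be relabelled as unresolved and tested again. He should clone the complete coding sequence behind GST, express it in E. coli and check for an intact product of roughly 120 kDa. Bacteria can supply enough active material, and cooler induction is a sensible first remedy for degradation.

He should then titrate this fusion against each unresolved fragment, with the reference site, unrelated DNA and GST alone as controls. If the larger complex behaves poorly in the capillary, a cold 3.5% native polyacrylamide gel will serve. With clean controls, binding by the complete protein counts even where the fingers failed. Only fragments that remain free throughout a titration that shifts the reference should be marked negative.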